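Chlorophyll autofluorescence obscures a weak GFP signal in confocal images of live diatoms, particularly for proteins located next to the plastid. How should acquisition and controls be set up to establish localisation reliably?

Use a narrow GFP detection window, record chlorophyll separately, and compare against untransformed cells at identical settings. Chlorophyll emits mainly above 650 nm, so background in a narrow green window often comes from stressed cells or excessive illumination.

1. Image exponentially growing cells, freshly mounted on a seawater agarose pad, preferably with a high-NA water objective.
2. Excite at 488 nm at low power, collecting about 500 to 530 nm and 660 to 720 nm simultaneously. Find cells by transmitted light, since strong illumination can increase green autofluorescence.
3. Start at one Airy unit with 70 to 90 nm pixels, accumulate four to eight scans on the most sensitive detector, and take short stacks at 0.3 µm steps without saturating either channel.
4. Set the background threshold from wild type grown alongside, and use cytosolic GFP as a positive control.
5. If background persists, gate out roughly the first nanosecond after pulsed excitation, since plastid fluorescence decays faster than GFP. Otherwise, use spectral unmixing with wild-type and GFP references.
6. Score about 30 cells in each of three independent lines, including weak expressers, and check by immunoblot that the fusion is intact.

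Confocal imaging cannot resolve the four plastid membranes, so distinguishing chloroplast ER from the periplastid compartment needs known markers, self-assembling split GFP or immunogold labelling.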